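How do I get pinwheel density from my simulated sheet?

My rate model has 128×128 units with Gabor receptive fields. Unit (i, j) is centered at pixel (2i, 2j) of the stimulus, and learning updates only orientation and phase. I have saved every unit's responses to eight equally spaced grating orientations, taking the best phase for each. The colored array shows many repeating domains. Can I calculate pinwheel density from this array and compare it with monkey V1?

The detail that matters is that unit (i, j) stays at pixel (2i, 2j) throughout learning. Your array is a scaled copy of visual space, so it is smoothly retinotopic everywhere.

Array maps become misleading when units learn their positions without any global order. In topographic ICA, for instance, separate clusters can look at the same pixels with different orientations, and one has to plot units at their fitted centers to see whether any domains remain. For you, that plot would be the same picture at twice the size. Go ahead with the standard analysis on the array.

1. For each unit, compute z = Σ r(θ) exp(2iθ), where r(θ) is the response at orientation θ and i here is the imaginary unit. The preferred orientation is half the argument of z.
2. Display those preferences with a cyclic color scale spanning 180°.
3. Subtract the mean from z, take its two-dimensional Fourier transform, and average the power over rings. If the peak lies at f cycles per grid step, the domain spacing is Λ = 1/f.
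4. Walk around every 2×2 block of units, adding the four changes in the argument of z, each wrapped between −180° and 180°. A total of +360° or −360° marks a pinwheel, around which orientation turns through 180°.
5. Leave out any border strip distorted by edge effects. Count the N pinwheels in the remaining area A, measured in squared grid steps.
6. Report the density as NΛ²/A, and repeat across training seeds to show its variability.

This density is dimensionless, so you can compare it with monkey values without converting grid steps to millimeters. Match the spacing estimator and any filtering to those used for the animal maps, since filtering can alter the count and spacing enters the formula squared.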